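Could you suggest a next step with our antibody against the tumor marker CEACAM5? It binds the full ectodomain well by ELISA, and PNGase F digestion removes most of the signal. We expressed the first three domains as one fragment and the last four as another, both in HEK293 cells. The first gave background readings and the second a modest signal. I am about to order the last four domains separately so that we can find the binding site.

Order all seven domains and titrate them beside both fragments and the ectodomain. An antibody can miss a large fragment yet bind strongly to a domain inside it, even when both come from HEK293 cells.

Treat any positive domain as a lead, since it may offer glycans that the antibody does not need on whole CEACAM5. Remove each of its N-linked sites individually, including those carrying complex glycans. Repeat the mutations that weaken binding, singly and together, in the full ectodomain. Assign the site only if binding falls there too.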